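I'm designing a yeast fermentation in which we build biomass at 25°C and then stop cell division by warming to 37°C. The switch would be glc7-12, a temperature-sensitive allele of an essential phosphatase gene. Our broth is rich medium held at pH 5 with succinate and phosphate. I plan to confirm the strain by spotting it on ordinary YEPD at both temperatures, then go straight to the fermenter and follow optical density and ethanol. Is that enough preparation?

No. Rich medium buffered to pH 5 lets glc7-12 grow at 37°C, so your switch could pass on ordinary YEPD and fail in the vessel. Whatever lies behind the rescue, you need the same test.

Spot ten-fold dilutions of mutant and wild type on unbuffered YEPD and on agar made from your buffered broth. Incubate at 25°C and 37°C for at least three days. If the mutant grows warm only on the broth plates, change the allele or medium, and confirm arrest in a flask before booking the fermenter.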